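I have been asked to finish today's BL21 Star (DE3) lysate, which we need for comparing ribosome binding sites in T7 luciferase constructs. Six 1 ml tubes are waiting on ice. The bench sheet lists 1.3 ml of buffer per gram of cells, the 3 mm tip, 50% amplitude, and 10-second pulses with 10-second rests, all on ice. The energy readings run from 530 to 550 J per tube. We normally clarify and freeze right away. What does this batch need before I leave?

Those readings arise because the sonicator adds up the energy delivered during each pulse. Dividing the total by the volume in the tube gives the dose, and the dose affects how the extract should be finished.

Trouble comes at around 1,070 J/ml on this setup, roughly double the optimum. Extract treated that harshly loses activity, and run-off, meaning an hour at 37°C and a second centrifugation, wins some of it back. Using BL21 Star with a T7 promoter would not exempt me from that.

My tubes each hold 1 ml, so their doses are 530 to 550 J/ml. The cell density, tip, and pulse settings match those for which about 540 J/ml is optimal. There is therefore no loss from excess energy to repair, and I have no reason to warm this lysate.

I will follow our normal routine. I will bring DTT to 3 mM, centrifuge at 12,000 × g for 10 minutes at 4°C, and flash-freeze the supernatant in aliquots. The luciferase comparison can start tomorrow.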